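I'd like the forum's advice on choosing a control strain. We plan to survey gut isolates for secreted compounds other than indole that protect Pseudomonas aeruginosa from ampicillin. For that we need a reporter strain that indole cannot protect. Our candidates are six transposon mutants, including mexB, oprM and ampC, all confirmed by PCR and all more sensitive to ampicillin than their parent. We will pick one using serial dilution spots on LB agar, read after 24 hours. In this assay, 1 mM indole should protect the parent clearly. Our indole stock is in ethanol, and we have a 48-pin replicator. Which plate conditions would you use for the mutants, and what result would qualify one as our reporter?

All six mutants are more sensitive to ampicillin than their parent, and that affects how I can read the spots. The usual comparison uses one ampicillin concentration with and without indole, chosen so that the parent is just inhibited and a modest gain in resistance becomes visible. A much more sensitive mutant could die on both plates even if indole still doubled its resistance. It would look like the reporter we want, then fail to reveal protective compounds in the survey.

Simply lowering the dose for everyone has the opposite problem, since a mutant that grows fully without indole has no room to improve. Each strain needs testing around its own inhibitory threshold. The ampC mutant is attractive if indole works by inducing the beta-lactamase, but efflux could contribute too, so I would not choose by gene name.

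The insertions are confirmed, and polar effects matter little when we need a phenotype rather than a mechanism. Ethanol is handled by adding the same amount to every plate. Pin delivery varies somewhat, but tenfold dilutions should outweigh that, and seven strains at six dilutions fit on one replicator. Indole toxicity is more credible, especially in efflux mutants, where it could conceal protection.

If toxicity can conceal protection, what would happen with less indole? The harm might fade while the benefit remained. Equally, another mutant might need more than the parent does. A negative result at 1 mM cannot exclude either possibility, and the survey will expose the reporter to whatever concentration each isolate makes. The argument for adjusting ampicillin therefore applies to indole too. Whether any of these strains has shifted, and how far, has to be measured.

I would first find an ampicillin concentration that sharply reduces each strain's growth without abolishing it. I would then stamp dilutions on LB containing that concentration, its twofold neighbours or no antibiotic, each combined with 0, 0.05, 0.1, 0.25, 0.5, 1 and 2 mM indole at matched ethanol. At 24 hours, I would express survival relative to the antibiotic-free plate with the same indole, setting aside doses that prevent growth alone.

The reporter must show no reproducible gain anywhere in its tolerated range. Protection at even one concentration disqualifies it. I would include the parent as a positive control and enclose indole concentrations separately because the vapour travels. I trust this criterion, but would not count on any candidate meeting it.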